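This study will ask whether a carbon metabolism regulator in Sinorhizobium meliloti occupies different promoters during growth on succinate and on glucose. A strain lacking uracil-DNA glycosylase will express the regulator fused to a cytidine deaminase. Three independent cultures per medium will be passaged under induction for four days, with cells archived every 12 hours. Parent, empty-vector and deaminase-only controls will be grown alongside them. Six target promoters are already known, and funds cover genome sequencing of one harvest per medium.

**Choice of harvest.** The last sample will not be the default. Bulk editing can reach a maximum after roughly a day and then decrease despite ongoing induction, probably because edited lineages are outcompeted. A late harvest could therefore make a difference in growth look like a difference in binding.

We will Sanger sequence the six promoters throughout the archive and score the most edited base of each. For each medium, we will select the time with the highest mean across promoters and replicates, checking that weak targets are detectable. Support for a 24-hour optimum in other hosts is thin, so it will serve only as a fallback. We will not fit a curve that can only rise, or reject a culture merely because all its targets decline.

**Site calling.** Selected samples will be sequenced at about 100-fold coverage. We will retain C-to-T and G-to-A variants common to all three cultures and absent from controls.

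**Interpretation.** Hours and generations will be reported for both harvests. Editing percentages will not be treated as affinities, and apparent medium-specific targets will require an independent binding assay.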